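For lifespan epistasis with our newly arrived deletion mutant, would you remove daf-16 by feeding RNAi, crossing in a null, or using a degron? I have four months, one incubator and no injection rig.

I'd cross in daf-16(mu86), available from the CGC as CF1038. A null gives the cleanest epistasis, because any lifespan extension remaining after a knockdown could just reflect residual DAF-16.

- Spend the first six weeks outcrossing your new deletion about four times and building the double, genotyping by PCR. Recover the wild type and both singles from the same cross. If your gene is near daf-16 on chromosome I, allow longer to find recombinants.
- Run all four genotypes together at 20°C, with 100 to 120 animals each, scoring blind every other day. Transfer daily during egg laying, since FUdR can alter lifespan in some mutants.
- Start three replicates a week or two apart, allowing five to six weeks each. Keep them on one shelf and shuffle plate positions.

Feeding RNAi is useful as a pilot during the crosses, or as a fallback if linkage is tight, but it works poorly in neurons and changes the diet to HT115, which can expose background mutations that are nearly silent on OP50. If you use it, first compare mutant and N2 growth from bleached eggs on both OP50 and empty-vector HT115, and check any HT115-specific delay against an independent allele. A degron is better for asking when or where DAF-16 acts. Existing strains avoid injection, but you would need to cross in both the tagged allele and TIR1 and add auxin controls.

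Loss of daf-16 shortens life by itself, so the key test is whether your deletion's effect shrinks in the daf-16 background. Freeze each strain as soon as it's verified.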